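A measurement expressed against a reference inherits every change in that reference. This can erase a real effect or manufacture one.

Bat ecologists, for example, recognise torpor as a fall from normal skin temperature, often taking the reading before evening flight as normal. In cool climates the skin may still be cold at that moment. "Normal" is then set too low, and hours of torpor vanish from the record.

Cell biologists can meet the opposite error. Untreated epithelial cells may pull far less on their support once they form a closed sheet, whereas cells given a MEK-inhibiting drug hold steady. The reason is unknown, but in closed sheets the drug appears to boost a force that has really declined in the controls. The two cases share a logic, though their biology is unrelated.

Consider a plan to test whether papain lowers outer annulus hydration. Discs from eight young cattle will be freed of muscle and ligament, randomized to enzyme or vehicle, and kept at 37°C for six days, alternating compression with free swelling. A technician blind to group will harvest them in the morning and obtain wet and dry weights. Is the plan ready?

Its only standard of normality is a group exposed to changing conditions, so a shift there would be indistinguishable from a treatment effect. Like the preflight reading, the vehicle disc is presumed normal, and like the untreated sheet, it may be the one that changes. Cultured outer annulus can swell beyond its fresh water content, while papain-treated tissue stays close to it. The enzyme would be blamed for removing water that the controls had gained. Because the evidence across laboratories is inconsistent, each culture system needs its own check.

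A bat's record may contain a better anchor, but these endpoint weights cannot, so the plan needs a third group. Randomize discs from each animal to day 0 as well, standardize washing, and sample them before culture. Calculate water (%) as 100 × (wet − dry)/wet. Estimate all three pairwise differences, accounting for animal and adjusting the intervals for multiple comparisons. Vehicle minus day 0 measures the swelling, and papain minus day 0 tests for dehydration.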